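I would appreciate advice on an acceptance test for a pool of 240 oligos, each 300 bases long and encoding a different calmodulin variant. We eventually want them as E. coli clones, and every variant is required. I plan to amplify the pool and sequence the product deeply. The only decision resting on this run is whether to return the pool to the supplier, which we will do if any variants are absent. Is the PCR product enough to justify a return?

It is enough. Amplicon reads become too optimistic when you use them to predict how many designs picked colonies will yield, since cloning adds skew. You are asking only whether to reject the starting material, and cloning cannot restore a variant that is already absent.

Sequence deeply enough that even a scarce variant would appear many times, match the reads to all 240 designs, and list those with no support. You do not need a transformation for this decision. If required variants are missing, send the supplier that list and request a replacement.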